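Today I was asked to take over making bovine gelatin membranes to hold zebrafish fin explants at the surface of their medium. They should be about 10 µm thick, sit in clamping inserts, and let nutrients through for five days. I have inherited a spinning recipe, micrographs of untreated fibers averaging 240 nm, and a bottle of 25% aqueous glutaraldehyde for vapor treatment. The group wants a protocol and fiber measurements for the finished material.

The diameters I eventually measure will come from fibers that have sat in very humid air, because the glutaraldehyde solution gives off water too. Bare gelatin can swell and merge under those conditions. I could weaken the solution, but then the membrane would probably dissolve within a day. A frame would only make it easier to carry.

What I need most is a thick layer of polyvinylpyrrolidone (PVP) fibers under the gelatin throughout the exposure. My instinct says it would soften and clog everything. However, it collapses into a film below, apparently drawing off moisture while the gelatin keeps its form. I will proceed as follows.

1. I will spin roughly 175 µm of 1.3 MDa PVP from 10% w/v ethanol solution onto a slowly rotating drum, starting at 5 mL/h, 10 kV, 30 °C and about 20% relative humidity.
2. I will add the gelatin directly, calibrating thickness against dispensed volume, and put the stack in a desiccator.
3. In the fume hood, I will seal the whole stack over the 25% solution for 90 minutes at room temperature.
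4. I will clamp it while dry, with gelatin facing the explant. The backing will be brittle, so I must keep it flat. Ethanol disinfection has to wait until after clamping, since ethanol dissolves PVP.
5. I will immerse the insert to remove the backing, quench with 2 M glycine for four hours, wash twice with buffered saline, and equilibrate in medium.

For the report, I will image both faces of dry offcuts and size about 100 gelatin fibers before and after exposure. I expect unchanged fibers above and a film below.

Support for this approach is limited, and the mechanism is unproven. My first run will therefore include gelatin alone, with the same mat area and chamber volume. I will also soak spare inserts for five days and settle on the shortest exposure that lasts.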